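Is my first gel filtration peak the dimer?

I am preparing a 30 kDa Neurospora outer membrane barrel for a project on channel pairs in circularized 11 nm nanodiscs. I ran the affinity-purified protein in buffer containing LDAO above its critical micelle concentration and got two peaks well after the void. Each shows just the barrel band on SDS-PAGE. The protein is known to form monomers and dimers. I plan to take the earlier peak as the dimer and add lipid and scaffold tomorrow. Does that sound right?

Yes, the earlier peak is the sensible choice. Copy number can run against elution order once a bulky membrane domain is confined in a tight circularized disc. In that setting, a second molecule has to displace lipid within a belt of fixed length, and the particle may become more compact.

Your separation was done in LDAO, before any scaffold was added. A detergent coat adjusts to the exposed hydrophobic surface, so two associated barrels with their detergent should be larger than one and should leave the column first.

Go ahead and pool the middle of that peak. Rerun a small aliquot to see whether it redistributes into monomer. If you need firm stoichiometry, use SEC-MALS with a protein-detergent conjugate analysis, since soluble calibration standards do not account for bound detergent.

Today's assignment applies to the detergent sample only. Barrels can redistribute during assembly, and tomorrow's particles will have a closed belt, so measure their occupancy afresh when you have made them.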